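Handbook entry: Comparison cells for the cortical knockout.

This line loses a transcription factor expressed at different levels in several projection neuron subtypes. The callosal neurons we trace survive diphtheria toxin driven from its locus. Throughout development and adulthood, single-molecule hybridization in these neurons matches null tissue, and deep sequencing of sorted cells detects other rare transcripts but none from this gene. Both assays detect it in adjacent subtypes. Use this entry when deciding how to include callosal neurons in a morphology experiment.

1. Classify these neurons as negative. Toxin survivors can depend on a gene when they express it weakly, but sensitive assays find no expression here.

2. Predict no direct effect and use them as comparison cells, because they have no factor to lose.

3. Verify deletion in an expressing subtype, since failed recombination would make the comparison meaningless.

4. Count and trace cells blind in matched areas of knockouts and littermates, because morphology varies with location.

5. Investigate any difference as potentially indirect or technical, since neighboring neurons also lose the gene.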